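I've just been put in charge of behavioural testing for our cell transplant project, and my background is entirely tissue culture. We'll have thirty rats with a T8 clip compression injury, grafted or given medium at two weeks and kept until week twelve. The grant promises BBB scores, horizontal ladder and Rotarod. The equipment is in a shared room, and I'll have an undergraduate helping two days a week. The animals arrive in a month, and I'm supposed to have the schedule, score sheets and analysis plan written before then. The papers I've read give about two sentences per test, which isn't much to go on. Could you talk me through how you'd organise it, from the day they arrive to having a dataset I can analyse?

Make BBB your primary outcome, and spend this month learning it from an experienced scorer, booking the room and confirming approvals and bladder care cover (two or three times daily initially, including weekends).

Give arrivals a week to settle, a week of handling and two weeks of training, then record baselines. Stagger surgery in batches. Score BBB on days 1 and 7, just before grafting, then weekly to week twelve. Randomise within batches, balancing pre-graft scores, and have someone else hold the codes.

Use your helper's first day for BBB, with two observers, four minutes per rat and bladders emptied. Use the second fortnightly for ladder and Rotarod, skipping the week after grafting. Film three crossings on irregular rungs, scoring errors per step, or "unable" without weight-supported stepping. Film three rod trials at 4 to 40 rpm over five minutes, resting fifteen minutes between. Even trained rats may refuse the rod after injury, and scoring that as zero blurs group differences. Count forepaw grasping with effort as an attempt (a working rule, so cross-check on video). Score 0 s for trying but failing, and leave refusals blank after two retries and a pain check.

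Use the published BBB sheet, and enter data the same day, one row per rat, date, test and trial, including side, scorer, weight, video filename and whether it attempted.

Fix exclusions before grafting. Average left and right BBB scores, then fit a mixed model with treatment, time, their interaction and pre-graft score, with rat as a random effect and week twelve as the main comparison. For Rotarod, average attempted trials, report refusals by group and reanalyse with them as zeros, since refusal may reflect impairment. Rehearse one full testing day first, as thirty BBBs take about four hours.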